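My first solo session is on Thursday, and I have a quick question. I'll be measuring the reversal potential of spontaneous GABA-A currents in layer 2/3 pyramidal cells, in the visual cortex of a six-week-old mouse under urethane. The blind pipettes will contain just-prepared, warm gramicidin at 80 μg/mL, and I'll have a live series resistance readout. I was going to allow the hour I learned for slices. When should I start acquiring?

Acquire as soon as series resistance stabilizes below 100 MΩ, and time each attempt from the gigaseal. With that solution in this preparation, good patches reach around 50 MΩ within 10 minutes, so sitting out the hour probably wastes 50 minutes on every bad one. That judgment comes from practical experience, and slow patches might just be lost or given up on too soon. On Thursday, check at 10 minutes. If you're below 100 MΩ and still dropping, let it flatten out. If you're above, change pipettes and find another cell.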